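# Measuring PDH activity under peroxide stress

When you assess pyruvate dehydrogenase (PDH) in stressed cells, lower inhibitory PDHA phosphorylation and higher oxygen consumption usually suggest activation. In peroxide-treated HEK293T cells, however, phosphorylation drops substantially while PDH activity falls. Results differ between labs, so check this in your own system.

Activity falls because reversible oxidation of the DLAT subunit at Cys488, Cys586 and Cys618 inhibits PDH independently of phosphorylation. Replacing all three cysteines with serine abolishes inhibition by peroxide, and each single replacement protects partly.

Oxygen consumption also misleads. Peroxide raises respiration, but lowers it when glutaminase is blocked with 3 µM BPTES. This points to glutamine as the fuel, although that attribution rests on one inhibitor.

Peroxide also inhibits purified PDH, and it lowers activity in HepG2 cells, where phosphorylation changes only mildly. Methylglyoxal, GLO1 loss and catalase inhibition lower cellular PDH activity without a detectable rise in phosphorylation. Whether the peroxide response holds in primary cells, at physiological glucose or during prolonged exposure isn't established.

1. Measure activity directly, alongside phosphorylation, in the same treated and untreated samples. Use your own dose, timing and cell density, with 400 µM H2O2 for 1 hour as a reference. Follow pyruvate-dependent NADH formation in mitochondrial lysates, blocking lactate dehydrogenase with 0.2 mM GNE-140. This reveals inhibition that both proxies miss, although it does not measure flux in living cells.

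2. Measure DLAT oxidation in parallel by PEG exchange, which turns reversibly oxidized cysteines into band shifts on an immunoblot. Allow several hours. Oxidation tracks activity inversely across treatments and in human liver, but it isn't established as a better tissue marker than phosphorylation.

3. Separate oxidation from phosphorylation. For peroxide, compare DLAT knockout cells reconstituted with wild-type or C488S/C586S/C618S DLAT. The mutant has higher baseline activity, so give each line its own untreated control. For GLO1 loss, use the kinase inhibitor dichloroacetate and the antioxidant Trolox. The deficit persists with dichloroacetate, whereas 4 mM Trolox for 1 hour restores activity, though it also mildly lowers phosphorylation. How these drugs perform against peroxide isn't established.

Let the paired measurements decide. If activity and phosphorylation move in opposite directions, the phosphorylation blot remains a fair guide to direction under those conditions. If activity falls while phosphorylation falls or stays flat, drop the proxy, report activity directly and test DLAT oxidation.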